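A primer's own sequence can turn up in reads that should represent RNA ends. Possibly the library-making enzyme copies the primer and then hops templates, creating a byproduct that survives purification like a real tag.

PCR of long and short splice forms also produces surprises. Mismatched strands pair and appear on gels as additional, larger variants. Though their chemistry differs, both methods generate things that get attributed to the sample.

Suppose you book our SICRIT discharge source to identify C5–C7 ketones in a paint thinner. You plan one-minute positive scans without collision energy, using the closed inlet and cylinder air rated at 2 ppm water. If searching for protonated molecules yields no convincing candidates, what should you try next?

Ask whether the measurement itself reacts with your compounds, because that replaces a few originals with a crowd of derivatives. Our discharge is the counterpart of those enzyme reactions, and its fragments would suggest a mixture of lighter chemicals with no ketones present.

At this dryness, searching for NO⁺ adducts or electron-ionisation matches is misleading. Proton transfer can continue from m/z 29, probably N₂H⁺, with enough energy to destroy nearly every protonated ketone. Your scans will resemble collision spectra.

Please bubble three quarters of the carrier through pure water, equilibrate for at least eight minutes, and look for 87, 101 and 115. Fragment those ions in argon, starting near 20 V. Matching fragments would support their being the parents of your dry peaks.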